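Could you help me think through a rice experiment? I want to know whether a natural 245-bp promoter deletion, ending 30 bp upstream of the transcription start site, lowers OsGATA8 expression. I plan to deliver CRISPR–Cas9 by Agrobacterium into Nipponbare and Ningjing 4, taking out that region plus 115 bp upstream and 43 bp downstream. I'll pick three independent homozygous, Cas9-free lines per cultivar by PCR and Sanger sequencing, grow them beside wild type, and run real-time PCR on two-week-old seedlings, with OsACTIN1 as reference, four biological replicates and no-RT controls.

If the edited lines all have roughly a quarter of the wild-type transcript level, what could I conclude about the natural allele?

You could conclude very little about the natural allele, because your edit also removes the transcription start site. The natural deletion stops 30 bp short of it, so taking another 43 bp carries you to about +13, through the core promoter. That alone could cut expression to a quarter even if the 245 bp do nothing, and the extra 115 bp upstream may hold regulatory elements too. Independent lines and both cultivars would all share this problem.

I'd recreate the exact deletion by paired prime editing, or choose guides that leave the core promoter intact. A quicker first test is to compare intact and exact-deletion promoters driving luciferase in rice protoplasts.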